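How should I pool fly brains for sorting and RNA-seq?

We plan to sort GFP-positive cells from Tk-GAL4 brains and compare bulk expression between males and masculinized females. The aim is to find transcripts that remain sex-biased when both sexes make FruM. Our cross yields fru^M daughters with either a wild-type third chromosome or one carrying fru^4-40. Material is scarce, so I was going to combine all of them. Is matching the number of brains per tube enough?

Top answer: No, because those sisters contribute different mixtures of cells. A fru^M/fru^4-40 female develops all five or six male-type Tk-GAL4 neurons in each hemibrain, while specification in her fru^M/+ sister is only partial. Each makes FruM from a single copy, so the usual dosage argument for pooling fails, for reasons nobody has resolved. In a mixed tube, those neurons would be underrepresented among the GFP-positive cells, and their transcripts could look male-biased without any change in expression per cell.

Arrange the cross so that you can distinguish the sisters, and make your main female libraries from fru^M/fru^4-40 alone. Compare them with males carrying the same two alleles. Add +/+ and +/fru^4-40 males to reveal allele effects, plus females without fru^M. Any heterozygous fru^M/+ females get their own tubes.

Before sorting, count FruM-positive, GFP-positive cells in intact brains of every genotype, noting faint cells your gate might miss. Matching anatomy doesn't establish matching expression. Finally, if you tighten the labeling, use Otd-nls:FLPo, as fru^FLP would introduce a partial loss of fru function.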